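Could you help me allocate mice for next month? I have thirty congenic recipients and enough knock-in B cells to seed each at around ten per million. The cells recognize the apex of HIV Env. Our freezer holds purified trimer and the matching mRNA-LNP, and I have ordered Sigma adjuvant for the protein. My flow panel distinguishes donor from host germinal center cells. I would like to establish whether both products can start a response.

Give the trimer intraperitoneally and look for the response in the spleen, while keeping the mRNA intramuscular. It is tempting to put both into the leg for fairness. However, rare precursors may scarcely respond to apex trimer in Sigma adjuvant there, although the same amount primes them by the intraperitoneal route.

I would divide your animals as follows, immunizing one day after transfer.

1. Assign ten to intraperitoneal protein, with half harvested on day 8 and half on day 13. Each dose is 10 μg in 100 μL PBS plus 100 μL adjuvant, mixed for a minimum of 25 minutes.
2. Give six 10 μg of mRNA-LNP in 100 μL total across the thighs, within your approved volumes. Collect inguinal nodes on day 13.
3. Give six intramuscular protein as a route control, with the same node harvest. This matters because the effect is known for only one trimer and adjuvant pairing.
4. Seed five at about 100 precursors per million, if cells allow, as intraperitoneal positive controls.
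5. Use three to verify the starting frequency in spleen.

Include antigen and epitope-knockout probes, and check epitope-specific serum IgG before believing any negative.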